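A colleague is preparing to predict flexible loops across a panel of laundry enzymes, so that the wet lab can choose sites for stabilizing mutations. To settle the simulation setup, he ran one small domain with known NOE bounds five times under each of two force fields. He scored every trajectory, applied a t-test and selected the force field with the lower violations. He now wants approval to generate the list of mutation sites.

Testing per-run scores from one domain is customary, but it can penalize the very mobility he wants to predict. Runs that explore different loop conformations may each violate bounds that they satisfy together. He may therefore have selected the stiffer force field, which could hide useful mutation sites.

Before approval, he should rescore the existing data. For each restraint, combine equal-length runs as R = [mean(r^−p)]^(−1/p), where each r uses the same averaging. The exponent is 3 unless the window greatly exceeds the tumbling time, when it is 6. Average max(0, R − bound) over the whole list. Then investigate any residue dominating the large violations, since a wrong assignment could have picked his winner. Justified corrections apply to both force fields.

Extending the choice to the panel requires more proteins, ideally dozens in triplicate, because five repeats say nothing about variation between folds. He should add J-couplings, hydrogen bonds and other structural measures, fit mixed-effects models with force field fixed and protein random, and refit without each protein. If the metrics conflict, sites flagged by both force fields are the more cautious choice.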